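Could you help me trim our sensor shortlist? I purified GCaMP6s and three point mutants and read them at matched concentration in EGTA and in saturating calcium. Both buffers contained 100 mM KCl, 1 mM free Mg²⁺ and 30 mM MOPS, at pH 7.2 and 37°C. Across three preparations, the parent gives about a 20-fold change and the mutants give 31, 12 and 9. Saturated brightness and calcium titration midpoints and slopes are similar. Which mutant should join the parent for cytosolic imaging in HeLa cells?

Take the 31-fold mutant forward. Purified-protein rankings can mislead when the buffers lack magnesium, which can brighten calcium-free GCaMP severalfold and by different amounts in different mutants. Your buffers already contain 1 mM free Mg²⁺, about the cytosolic level, so your fold changes include that effect and can be ranked as they stand. Similar brightness and titration curves give you no reason to change the order. Set the two weaker mutants aside, transfect the winner and the parent in parallel, and compare their responses to histamine and ionomycin.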